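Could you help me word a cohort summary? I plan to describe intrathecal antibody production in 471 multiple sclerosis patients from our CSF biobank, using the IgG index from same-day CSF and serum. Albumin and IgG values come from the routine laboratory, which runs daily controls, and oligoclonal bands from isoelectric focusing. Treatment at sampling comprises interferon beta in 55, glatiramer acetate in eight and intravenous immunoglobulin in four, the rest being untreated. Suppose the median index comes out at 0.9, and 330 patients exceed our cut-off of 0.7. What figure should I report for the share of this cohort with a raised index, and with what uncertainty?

The arithmetic gives me 330 out of 471, or 70.1%. The binomial standard error is about 2.1 percentage points, and the Wilson 95% interval runs from 65.8% to 74.0%. A median of 0.9 fits comfortably with that share lying above 0.7.

I do pause over the four patients on intravenous immunoglobulin. The index divides the CSF-to-serum IgG ratio by the corresponding albumin ratio. An infusion raises serum IgG quickly, while CSF follows more slowly and locally made IgG becomes a smaller part of the total, so their indices could be pushed down. But four patients are only 0.85% of the cohort. Even if all four were misclassified in the same direction, the share would move only to 69.2% or 70.9%, well inside the interval, and the median would barely shift. That is too small to change the summary.

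I also wonder about the 63 patients on interferon beta or glatiramer acetate. Neither drug is expected to suppress established intrathecal IgG production much. Even if treatment had moved a tenth of them across the cut-off, the overall figure would change by only about 1.3 points. Since the aim is to describe this cohort as sampled, they belong in the denominator, with their treatment stated.

I would report 70%, with a 95% confidence interval of 66% to 74%, and word it like this: "The IgG index was raised (above 0.7) in 330 of 471 patients (70.1%; Wilson 95% CI 65.8–74.0%), with a median index of 0.9. At sampling, 404 patients were untreated, 55 were receiving interferon beta, eight glatiramer acetate and four intravenous immunoglobulin." I would add the interquartile range and give oligoclonal band positivity separately, because bands can reveal intrathecal synthesis in patients whose index is normal.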